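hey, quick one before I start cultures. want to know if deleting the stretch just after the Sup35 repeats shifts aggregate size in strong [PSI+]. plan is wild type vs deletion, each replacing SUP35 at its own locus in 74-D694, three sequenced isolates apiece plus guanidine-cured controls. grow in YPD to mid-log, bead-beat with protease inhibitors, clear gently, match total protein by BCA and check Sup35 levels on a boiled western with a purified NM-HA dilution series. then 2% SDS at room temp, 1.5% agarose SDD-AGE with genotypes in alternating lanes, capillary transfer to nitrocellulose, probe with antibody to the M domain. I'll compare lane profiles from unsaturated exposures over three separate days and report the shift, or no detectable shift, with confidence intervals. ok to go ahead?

The first thing I'd consider is whether the deletion changes detection as well as the aggregates. The repeats end at roughly residue 97 and the M domain starts near 124, so a deletion in that gap should leave your epitope intact. The boiled western should reveal any major loss of recognition or expression. The HA tag is only on your standard, so it cannot affect the prion, and although NM may transfer differently from full-length Sup35, it still serves for comparing relative levels.

SDS also does more than add charge, since it strips associated proteins and breaks large assemblies into their resistant polymers. Your readout is therefore polymer size, as usual for SDD-AGE. The deletion could make those polymers more sensitive to detergent, but Sup35 amyloid generally tolerates 2% SDS at room temperature, and substantial dissolution should show up as extra monomer against the cured controls. Removing a couple of dozen residues changes subunit mass by only roughly 4%, too little to explain a clear shift in a broad smear.

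Bead-beating can shear aggregates, and clearing can remove the largest ones, but both genotypes get the same handling and your spin is gentle. Protease inhibitors limit clipping of the exposed M domain, while matched mid-log cultures limit differences due to growth phase. Capillary transfer suits these large species, and alternating lanes keeps uneven running or blotting from tracking with genotype.

Guanidine inhibits Hsp104 and would enlarge polymers, but only the cured controls encounter it. The deletion might also destabilize the prion or favor another conformation. Three isolates should expose erratic behavior, outright loss would be obvious on the blot, and a consistent change would still be a consequence of the deletion, which is what you are asking about.

Go ahead as planned. I'm fairly confident that none of these risks warrants a change, and that your comparison can show whether the deletion detectably shifts the size of SDS-resistant Sup35 polymers in this background.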